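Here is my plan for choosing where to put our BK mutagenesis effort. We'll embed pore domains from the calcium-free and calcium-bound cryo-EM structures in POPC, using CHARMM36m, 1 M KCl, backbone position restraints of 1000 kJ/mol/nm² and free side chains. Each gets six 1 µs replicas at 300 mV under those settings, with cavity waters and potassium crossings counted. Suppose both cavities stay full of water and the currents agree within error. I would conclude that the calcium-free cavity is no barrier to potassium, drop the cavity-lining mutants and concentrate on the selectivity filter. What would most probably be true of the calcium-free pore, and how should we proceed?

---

Would equal currents make physical sense? Calcium-free BK rarely opens at modest voltages. If its model conducts like the calcium-bound one, the simulation has probably missed the closed state. That would not point to the filter, since the filter passed ions too.

Is sampling the problem? Six microseconds per structure is ample for water to respond to a fixed cavity. Crossings may be few with this force field, so the current errors could be wide. But that would not explain persistent hydration.

What would the pore do if left free? Its calcium-free cavity is fairly wide, but its lining is more hydrophobic. Such walls can expel water. As water leaves, the helices can draw closer, which favours further drying. Your backbone restraints allow only about half an angstrom of thermal motion along each axis. They would block that feedback, and free side chains cannot replace it. Every replica shares this bias.

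Could the membrane take part? The calcium-free structure has side openings that lipid tails may enter. Holding the helices fixed could limit that entry too. Meanwhile, 300 mV favours wetting and drives hydrated ions into the cavity. So the settings themselves could keep a closed pore wet and conducting.

What do I expect of the real pore, then? I think its cavity probably is a barrier to potassium, through drying, lipid entry or both. I am moderately confident of that mechanism, and much surer that these runs could not exclude it.

I would keep the cavity-lining mutants. First rerun both structures with the pore-lining helices released, anchoring only the outer ones. Let them relax at zero voltage for several hundred nanoseconds or more, tracking cavity width, water and lipids, before measuring current. Use those runs to choose polar and hydrophobic substitutions for recording.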